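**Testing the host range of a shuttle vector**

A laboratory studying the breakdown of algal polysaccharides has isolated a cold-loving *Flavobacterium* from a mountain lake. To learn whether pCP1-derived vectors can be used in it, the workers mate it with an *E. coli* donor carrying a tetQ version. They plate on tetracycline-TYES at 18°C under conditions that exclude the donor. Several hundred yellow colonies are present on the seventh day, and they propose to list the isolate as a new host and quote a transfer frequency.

Listing the isolate now could credit it with maintaining a plasmid it never received. In its relative *F. psychrophilum*, tetracycline-TYES can let hundreds of ordinary recipients form colonies within 6–7 days, whether or not the donor has a plasmid. Excluding the donor cannot prevent this. A similar count in an untested isolate therefore leaves the host question open.

That behavior is documented only narrowly, and tetracycline does work in some *Flavobacterium* experiments. The deciding test is to repeat the mating alongside one with the plasmid-free donor, holding cell numbers, agar batch and incubation time constant. A clear control plate, together with plasmid recovered from candidates, justifies keeping tetracycline. Comparable growth in both calls for a better selection before any tuning of the mating.

The preferred repair is to replace the tetQ coding sequence with the gentamicin marker aac(6′)-aph(2″), preserving the expression signals. In *F. psychrophilum*, 10 µg/mL gentamicin can be expected to yield true transconjugants in 3–4 days and leave the control without colonies. Natural resistance varies among environmental isolates, so first check that this concentration stops the lake strain. Where tetQ must stay, titrate tetracycline against the control mixture at working density over the complete incubation.

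Examine both matings each day and take candidates before anything grows on the control. Purify them on selective agar with the parent streaked alongside, then demonstrate the plasmid by extraction. Amplification directly from the primary plate is insufficient because donor DNA persists there.

Finally, multiply the colony count by the proportion verified, and divide by the product of the fraction plated and the total viable recipients. If none of n random colonies is verified, conclude only that fewer than about 3/n of the colonies, as a proportion, are real, at 95% confidence. Rare transconjugants may be hidden in the background, so the isolate should not be declared a non-host on that basis.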